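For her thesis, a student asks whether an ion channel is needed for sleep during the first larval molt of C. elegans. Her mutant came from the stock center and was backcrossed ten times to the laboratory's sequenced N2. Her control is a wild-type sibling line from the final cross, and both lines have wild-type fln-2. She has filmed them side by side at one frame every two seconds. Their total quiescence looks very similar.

**1. Is there reason to distrust the comparison?**

No, her lines are suitable as they stand. Normal totals can deceive when a mutant and its control differ at other loci. The ceh-17(np1) strain supplied by the stock center contains fln-2(ot611), and this or some other variant covers up a loss of quiescence until the strain is outcrossed. Such stocks need genotyping and crossing before interpretation. Her mutant has already been extensively backcrossed, lacks that allele and has a sibling control, so she can analyze the recordings she has.

**2. How should she analyze them?**

She first subtracts each image from the next and marks a frame quiescent when the change is under 1% of body size. She confirms that this cutoff separates paralyzed worms from awake larvae in her chambers, remembering that confinement can itself promote sleep.

Next, she labels quiescent stretches longer than six seconds as sleep bouts and everything else as motion bouts. For every ten-minute window, she computes quiescent frames divided by all frames. She also tabulates lethargus length, bout durations and transitions for each animal, and inspects movement outside lethargus for a general locomotor problem.

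Finally, she plots each sleep bout against the motion bout before it and fits this model:

sleep duration ~ preceding motion duration × genotype + (1 | worm)

The last term accounts for repeated bouts from one animal. The interaction tests whether the mutant extends its sleep after long activity as much as the control does. Totals can miss this defect, which ceh-17 mutants have both before and after outcrossing.

**3. What can she conclude if the lines agree throughout?**

Provided her confidence intervals rule out a meaningful deficit, she can conclude that the mutation leaves these measures of L1 sleep intact under her conditions. That is an informative negative result. It does not extend to stress-induced sleep, which she has not measured.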